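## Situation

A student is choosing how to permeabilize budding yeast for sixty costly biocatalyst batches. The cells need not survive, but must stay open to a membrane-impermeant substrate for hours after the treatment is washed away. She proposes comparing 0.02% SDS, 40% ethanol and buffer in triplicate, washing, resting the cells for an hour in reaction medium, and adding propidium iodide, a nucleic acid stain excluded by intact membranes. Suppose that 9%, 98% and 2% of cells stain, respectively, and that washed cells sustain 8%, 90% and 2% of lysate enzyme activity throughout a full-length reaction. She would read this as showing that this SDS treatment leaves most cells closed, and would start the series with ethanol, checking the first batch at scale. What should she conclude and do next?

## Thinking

The requirement is that cells remain open to substrate for hours after washing, so the first question is whether staining could reflect a temporary opening. Membrane repair generally takes seconds to minutes, and the dye was added after an hour of recovery in reaction medium. Slower resealing would appear as declining activity, yet ethanol-treated cells hold 90% of lysate activity for the full reaction. Resealing does not threaten that result.

Propidium might also be a poor proxy for the substrate, since it differs in size and charge and accumulates by binding. However, staining of 9%, 98% and 2% closely tracks activity of 8%, 90% and 2%. Both treatments yield about 0.9 units of relative activity per unit of stained fraction, as expected if stained cells are almost fully accessible and the rest are closed.

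SDS could have opened the cells and inactivated the enzyme, but that would give high staining with low activity. Residual detergent could bind the cationic dye, but washing removes most of it, and the independent activity measurement agrees with the stain. Ethanol damage or enzyme loss during washing can account for only about a tenth of the lysate activity.

Reagent depletion is more plausible. SDS at 0.02% is only 0.2 mg/mL, or about 0.7 mM, and a dense yeast suspension could absorb much of it. A different dose or cell density might therefore work, but her conclusion concerns only this treatment. Ethanol at 40% is nearly 7 M and cannot be used up in that way. Optimizing SDS could gain roughly ten percentage points over ethanol at best. Mixing and washing may change with volume, which the planned check of the first batch already covers.

Her reading is sound, and confidence in it is high. This SDS treatment leaves about nine cells in ten closed under the conditions of use, whereas ethanol gives lasting access with the enzyme largely intact. She should start the series with 40% ethanol and check the first batch at scale, as proposed.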